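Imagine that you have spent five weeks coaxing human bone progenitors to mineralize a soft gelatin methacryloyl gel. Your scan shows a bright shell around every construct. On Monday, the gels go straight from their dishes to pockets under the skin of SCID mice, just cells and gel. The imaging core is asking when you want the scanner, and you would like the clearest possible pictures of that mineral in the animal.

Book weeks 1, 2 and 3, and take your tissue by week 3. You may expect that shell to keep growing, but without an inducer such as BMP-2, it can be resorbed instead. From about week 5, you may see nothing. The evidence for those dates is slim, so scan a few pilot animals weekly through week 5 and set your endpoint before the mineral falls substantially from baseline. And if you need a target that is still there months later, add BMP-2 when you implant.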